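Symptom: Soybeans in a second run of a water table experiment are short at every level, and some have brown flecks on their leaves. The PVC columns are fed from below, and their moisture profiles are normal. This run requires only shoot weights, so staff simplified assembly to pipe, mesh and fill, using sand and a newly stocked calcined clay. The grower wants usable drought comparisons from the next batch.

Replant with a polyethylene sleeve inside every rooting pipe, and prove the new clay on plants before reusing it. Normal moisture readings clear neither material.

Run each sleeve down to the mesh, keep its end open, and tap in the fill so that it makes contact for wicking. Treat border pipes identically to preserve shading. Sleeves matter even in a shoot-only run, because soybean can stay small and root shallowly in bare PVC. Support for this comes from one system, with no established cause. Replicate pipes with and without sleeves, scored for shoot mass and root depth, will show whether it applies to yours.

The flecks make the clay a separate suspect. An unsuitable product can conduct water well while causing necrosis and premature death. Grow soybeans to maturity in sleeved pipes of 60% granitic sand and 40% clay by volume, and accept the product only if they remain healthy.

Should stunting persist after both corrections, inspect control roots and moisture near the surface. A dry top layer may call for shorter columns.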